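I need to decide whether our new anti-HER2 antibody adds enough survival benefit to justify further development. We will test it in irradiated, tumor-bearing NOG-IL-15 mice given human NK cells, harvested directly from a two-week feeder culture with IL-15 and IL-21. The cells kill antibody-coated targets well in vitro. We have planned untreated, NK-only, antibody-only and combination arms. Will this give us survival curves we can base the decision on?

Injecting straight from cytokine culture is customary, but such activated cells can cause severe weight loss within two days, confounding survival with toxicity. Keep your arms, but wash the cells and culture them in cytokine-free RPMI with 10% serum for the last two to four days. Antibody-dependent killing appears to survive this rest. Confirm that CD69 falls while viability and CD16 hold. Evidence is sparse, so first check each donor in irradiated mice for steady daily weights, minimal plasma human IFN-γ and three-week persistence, observing humane endpoints.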